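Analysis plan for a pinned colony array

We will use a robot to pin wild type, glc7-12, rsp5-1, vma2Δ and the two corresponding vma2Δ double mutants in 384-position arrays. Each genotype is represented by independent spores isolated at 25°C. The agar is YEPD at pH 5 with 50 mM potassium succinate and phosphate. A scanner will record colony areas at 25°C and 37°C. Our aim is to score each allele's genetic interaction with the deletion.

Expected growth. This medium suppresses both conditional alleles, so we expect their single mutants to form colonies at 37°C and the double mutants to grow very poorly. We will not reject plates because the single mutants grow, or use those positions as blanks. Either rule would discard the information that makes an interaction measurable.

Controls. We will first pin both conditional mutants and wild type on buffered and unbuffered YEPD at each temperature. Mutant growth at 37°C confined to buffered agar will count as suppression. Growth on both media will trigger strain and incubator checks. Poor growth at pH 7.5 will confirm the vma phenotype.

Scoring. Fitness, W, will be estimated as colony area divided by median wild-type area on the same plate. The interaction score is W(double) − W(conditional) × W(vma2Δ). Scores consistently below zero across spores will indicate a negative interaction.

Limits. Existing evidence for suppression is qualitative, so we will measure each single mutant's fitness without assuming full recovery. This design cannot distinguish acidity from potassium or osmotic effects.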